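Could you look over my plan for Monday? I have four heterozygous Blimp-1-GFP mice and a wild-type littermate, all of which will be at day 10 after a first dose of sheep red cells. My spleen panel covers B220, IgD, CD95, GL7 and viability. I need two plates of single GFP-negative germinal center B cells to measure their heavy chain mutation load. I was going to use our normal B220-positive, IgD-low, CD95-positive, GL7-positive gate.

Your normal gate is right for this. Requiring GL7 causes trouble when the targets express Blimp-1, because those cells appear to lose GL7 as they differentiate, leaving mutated, reporter-bright cells outside the gate. You want only GFP-negative cells, so that loss does not affect your sample.

Gate live singlets, apply your four markers as planned, and set the GFP cutoff using the littermate's germinal center cells. Sort below that cutoff into PCR plates. Include some follicular B cells to measure background error, and report germline mismatches per 100 high-quality bases assessed.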